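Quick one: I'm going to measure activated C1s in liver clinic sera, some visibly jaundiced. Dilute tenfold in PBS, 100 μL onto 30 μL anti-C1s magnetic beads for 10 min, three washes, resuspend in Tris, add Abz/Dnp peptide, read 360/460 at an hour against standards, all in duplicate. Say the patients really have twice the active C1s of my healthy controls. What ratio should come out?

Bilirubin absorbs strongly near 460 nm, so it could suppress the patients' fluorescence if it reached the reading step. Starting from roughly 200 μM in jaundiced serum, dilution gives 20 μM. Three washes, each leaving perhaps 5%, reduce that to a few nanomolar. Appreciable absorption needs micromolar concentrations, so even some albumin sticking to the beads leaves a wide margin.

Bead capacity is the next comparison. Each sample contains 10 μL of serum, carrying roughly 0.3 to 0.5 μg of total C1s, or about 4 to 6 pmol, of which only a fraction is active. A typical 30 μL bead aliquot carries a few micrograms of antibody, giving roughly tens of picomoles of sites. Saturation is therefore unlikely even if zymogen and inhibitor-bound C1s also bind. Ten minutes may give incomplete capture, but with antibody in excess, the captured fraction should be similar in both groups.

Substrate exhaustion could also compress the difference. An illustrative 10 μM peptide in 100 μL supplies 1,000 pmol, against probably well under a picomole of active enzyme. Modest curvature over an hour is possible, but standards incubated identically account for it unless the signal approaches a plateau. Any samples above the standard range would need further dilution.

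The patient-to-control ratio should come out at about 2, using blank-corrected concentrations read from the standard curve. The jaundice should not materially change it, because the pigment is washed away before fluorescence is measured.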